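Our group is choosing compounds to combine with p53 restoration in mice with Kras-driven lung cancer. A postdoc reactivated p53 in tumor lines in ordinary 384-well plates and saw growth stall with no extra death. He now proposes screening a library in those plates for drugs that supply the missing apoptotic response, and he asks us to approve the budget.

The response he wants to supply may already exist. These cells can undergo apoptosis as well as arrest in Matrigel and in tumors, while only arresting on plastic, so his hits might just overcome an effect of culture. Before funding the screen, restore p53 in Matrigel-embedded colonies beside monolayers. At 72 hours, compare the dead fraction and cleaved caspase-3 with each format's vehicle control, keeping gels intact. Labs disagree on how general this effect is, so check several lines. If both measures rise only in 3D, evaluate the combinations there.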